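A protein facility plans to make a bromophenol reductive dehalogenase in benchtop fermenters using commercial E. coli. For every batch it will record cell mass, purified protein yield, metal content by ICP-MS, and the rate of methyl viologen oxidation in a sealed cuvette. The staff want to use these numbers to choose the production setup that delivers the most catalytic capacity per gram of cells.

Let P be the amount of enzyme per gram of cells, f the fraction containing cobalamin, and k the specific activity of that fraction. Molecules without cobalamin contribute mass but no turnover, so after background subtraction:

Activity per gram of cells = P × f × k.

Choosing T7 expression in BL21(DE3) aims at P. However, f depends on cobalamin delivery, and k depends on folding and on two [4Fe-4S] clusters. Losses there can outweigh any gain in yield, so batches must be ranked by the whole product.

Algebra cannot name the best host. The practical starting point is trc in DH5α, which can substantially outperform BL21(DE3) even with native B12 uptake. Slower synthesis may help maturation keep pace, although the promoter's separate effect is unknown.

Next, raise f with btuCEDFB on high-copy pRSFDuet. Transcript output is copy number times transcription per copy, so weak background transcription might suffice without T7 polymerase. That explanation is unverified, but loading and activity can roughly double in DH5α.

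The procedure follows:

1. Prepare both hosts with the same trc construct and either the helper or its empty vector, using an enzyme with a known substrate. This check matters because the host ranking rests on a single enzyme.
2. Aerate in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6.
3. At 0.8–1.0, cool the vessel, sparge with nitrogen, and supply iron and cysteine. Induce overnight at 15 °C with 1 mM IPTG, then work anoxically.
4. Rank lysates by product formed per gram of cells, using titanium(III) citrate and methyl viologen.
5. Purify, then calculate f = moles of cobalt / moles of enzyme and k = specific activity / f. Complete loading is one cobalt, eight irons and eight acid-labile sulfides.

If k stays constant across batches, loading probably explains their different specific activities. Remeasure f for every new enzyme. Strains engineered for iron-sulfur assembly may do considerably better and should be tried first when available.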